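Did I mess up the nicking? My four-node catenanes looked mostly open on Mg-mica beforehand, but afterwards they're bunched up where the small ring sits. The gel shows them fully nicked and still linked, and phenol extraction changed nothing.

Your nicking almost certainly worked. The gel and phenol results argue against incomplete nicking or bound protein. Small supercoiled rings lose most of their plectonemes on Mg-mica, so they can look open. If your catenanes are small and right-handed, the likely explanation is that linking favours a positive loop in the large ring, gathering the crossings at the small ring. Negative supercoiling opposes that loop, and nicking lets it form. This may not hold for left-handed links or much larger rings.

1. Deposit nicked and unnicked samples side by side in the same buffer, with nicked and supercoiled single circles as controls. Expect few crossings in either control. If the nicked circle also bunches, suspect salt carryover and buffer exchange the DNA.
2. To spread the nodes, try about 2 to 5 mM MgCl2 in 10 mM HEPES, allowing five minutes before gently rinsing and drying. Some bunching will probably remain.
3. Scan the junctions at about 1 nm per pixel with a sharp tip. If they remain unresolved, use the gel for node number.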